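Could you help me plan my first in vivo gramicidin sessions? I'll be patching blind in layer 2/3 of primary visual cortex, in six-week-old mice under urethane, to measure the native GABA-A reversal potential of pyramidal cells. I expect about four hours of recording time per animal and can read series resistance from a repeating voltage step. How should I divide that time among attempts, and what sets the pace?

Most people would seal and then wait 30–60 minutes, as they do in slices. A few failures handled that way would consume your session, probably for nothing. With gramicidin freshly mixed to 80 μg/mL in 37 °C internal solution, the patches that work in this preparation are near 50 MΩ inside 10 minutes.

Use that mix, vortex it for 40 seconds, sonicate it for 20, and back-fill. Run a timer from the gigaseal. Collect data once series resistance holds steady under 100 MΩ, allowing extra settling time if it is already under but still declining. Expect reversal near −80 mV, and discard cells that jump lastingly toward 0 mV.

What sets the pace is unsettled. Warmth, freshness and high concentration are a plausible but untested explanation. Alternatively, slow patches may be given up or lost before they can succeed, leaving only fast successes to see. Early restarting therefore has no proven edge, but it is workable without knowing the cause. When a seal still reads above 100 MΩ at 10 minutes, take a new pipette.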